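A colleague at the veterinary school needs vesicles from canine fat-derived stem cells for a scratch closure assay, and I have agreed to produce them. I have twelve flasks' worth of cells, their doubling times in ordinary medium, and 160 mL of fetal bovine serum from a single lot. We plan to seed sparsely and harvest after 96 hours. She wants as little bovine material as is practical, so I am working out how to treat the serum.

Most people would reach for 100 kDa spin filters, which are quick and give impressively low particle counts. But the flow-through has lost close to 90% of its protein and a large share of its growth factor activity. My sparse cultures need several divisions, and they could sit there alive, hardly multiplying and yielding few vesicles. Going from 5% to 10% serum would not reliably rescue them.

I will use polyethylene glycol (PEG), which should get the background about as low while costing only half the protein. My bench plan is as follows.

1. I prepare a sterile 50% w/v solution of PEG 6000.
2. I bring the serum to 10% PEG. Stock volume equals serum volume × c/(50 − c), where c is the target percentage, so a first 60 mL portion needs 15 mL.
3. I let the mixture stand at 4°C until morning.
4. I spin it for 30 minutes at 1,500 × g and discard the pellet.
5. I sterile-filter the liquid and make medium with 5% of it, which amounts to 4% original serum and no more than 0.5% PEG.

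Measuring before and after, corrected for dilution, will give me percent particle removal over percent protein loss, which should be near two. Should the serum still be too dirty, I will step from 10% toward 16% PEG and stop as soon as it is adequate, since each increase sacrifices protein.

The deciding test is proliferation. The protocol rests on a single laboratory's work with one cell type, so I will count these dog cells over 96 hours beside cells in 4% untreated serum before committing twelve flasks.

A flask without cells will go through the entire harvest too. Dividing the conditioned count by its count indicates purity, and subtracting estimates yield. My colleague gets that blank and a PEG-only sample for her scratches, as I do not know whether leftover PEG alters cargo or uptake. If she rules out PEG, I will spin serum diluted to 25% at 120,000 × g for 18 hours and warn her to expect more bovine particles.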